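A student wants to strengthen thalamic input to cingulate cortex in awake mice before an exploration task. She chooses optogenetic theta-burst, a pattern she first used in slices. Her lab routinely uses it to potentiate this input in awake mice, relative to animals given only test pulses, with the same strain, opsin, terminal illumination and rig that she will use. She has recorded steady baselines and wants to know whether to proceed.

**1. When is it risky to choose a protocol because it works in slices?**

It is risky when nobody has tested it in the awake preparation at hand. Outcomes are mixed across labs and pathways. Theta-burst in mouse orbitofrontal cortex, for instance, may leave dorsomedial striatal responses essentially unchanged, although the evidence is sparse. Any new preparation therefore needs checking.

**2. Does that concern apply to this student?**

It does not. Her lab already obtains potentiation in awake mice, against suitable controls, with her exact setup. Her expectation rests on the preparation she will actually use, so she should proceed with theta-burst without screening other patterns.

**3. How should she measure the effect?**

She should follow the ordinary routine, recording test responses for 30 minutes on either side of induction and calculating 100 × amplitude / mean baseline amplitude in one-minute bins. After averaging electrodes within each mouse, she subtracts the time-matched controls' change from the stimulated animals' change and reports the difference with a confidence interval.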